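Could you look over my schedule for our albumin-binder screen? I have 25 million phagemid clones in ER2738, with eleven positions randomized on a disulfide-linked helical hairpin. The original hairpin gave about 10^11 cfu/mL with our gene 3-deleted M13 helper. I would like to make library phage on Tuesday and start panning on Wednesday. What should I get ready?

Superinfecting ER2738 is the standard route, but your library could yield logs less than the original hairpin. The suspected, unproven cause is harmful variants reinfecting producers through F pili. Prepare electrocompetent, F-negative DH5alpha containing your helper genome, and extract plasmid from the library grown without helper. On Tuesday, electroporate that DNA into them, aiming for 75 million transformants, and grow overnight at 32°C, selecting both plasmids. Reserve ER2738 for cloning, titers and recovering each round's output. Beforehand, superinfect a small library sample; a good yield means the standard route will do.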